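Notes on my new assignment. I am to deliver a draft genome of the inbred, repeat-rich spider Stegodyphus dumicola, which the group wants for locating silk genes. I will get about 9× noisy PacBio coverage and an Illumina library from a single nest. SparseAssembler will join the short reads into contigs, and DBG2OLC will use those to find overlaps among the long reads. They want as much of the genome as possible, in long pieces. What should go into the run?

I should give DBG2OLC only contigs that exceed 300 bp and have ordinary read depth. In this spider, at about 9× PacBio coverage, applying both filters yields a longer, more contiguous assembly than supplying everything. Most contigs will go, along with roughly 40% of their bases, and I mustn't let that put me off.

Limits of above 14 and below 40 belong to one particular dataset. I'll plot depth against length, find where my long contigs cluster, and start with 0.5 to 1.5 times that depth. My settings will be `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`, plus `LD 0` to recompute the compressed reads. Polishing gets all quality-passed short reads. I should warn the group that the draft will still fall well short of the estimated genome size.

My officemate asks, "Why would less input help, and do you need to know before you start?"

The cause is unsettled. Very deep contigs could be collapsed repeats that link unrelated reads, or losing the tiny ones could explain everything. The gain in this spider holds either way, so I'm applying both filters.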